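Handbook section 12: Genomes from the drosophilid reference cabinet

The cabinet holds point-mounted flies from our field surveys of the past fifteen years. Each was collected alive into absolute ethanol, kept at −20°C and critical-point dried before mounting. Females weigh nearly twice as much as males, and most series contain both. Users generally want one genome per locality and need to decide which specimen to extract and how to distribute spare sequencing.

Choose a large, intact fly, usually a female, and assign spare reads according to measured library quality.

1. Confirm the preparation on the label. Size can be a liability in tiny insects that were simply air-dried a century or two ago. In those, preservation seems to outrank mass, possibly because bigger bodies decay longer before drying, and a 1 mg male is often the better choice. Reports on this are mixed, so pilot both sexes if you ever borrow such material. Our flies entered ethanol alive, which removed that period of moist decay.

2. Take the largest undamaged specimen in the series. With decay halted promptly in both sexes, extra tissue should provide extra DNA. A female also gives full depth on the X.

3. Measure yield and fragment size after extraction. These determine the library input and read length that suit the sample.

4. Give all libraries an equal, shallow first run. Insert length, mapped fraction and duplication will reveal any poor ones.

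5. Top up whichever libraries fall short and still contain unread molecules. Nothing in this cabinet's history justifies earmarking the reserve for females.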